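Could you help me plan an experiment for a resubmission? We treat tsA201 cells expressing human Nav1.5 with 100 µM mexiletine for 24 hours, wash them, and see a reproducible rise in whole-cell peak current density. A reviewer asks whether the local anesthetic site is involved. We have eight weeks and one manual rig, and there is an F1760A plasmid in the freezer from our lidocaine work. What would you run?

Start making Y1767A today, and treat the freezer plasmid as an optional third arm. F1760A suits questions about acute block, but a day of mexiletine still increases its current. With only that result, you might tell the reviewer that the site is uninvolved, when changing Y1767 in the same region eliminates the enhancement.

1. Transfect wild type and Y1767A in parallel, and give half of each batch drug and half vehicle. Keep your existing incubation and washout.
2. Reduce bath sodium to around 15 mM for voltage control. Hold at about −140 mV and confirm that a more negative potential recruits no extra current.
3. Divide treated by vehicle peak density within each construct. Y1767A should sit close to one while wild type exceeds it.
4. Test construct by treatment, with cells nested in transfections, using your existing variance to plan numbers. A nonsignificant mutant response alone is insufficient.

Word your reply cautiously. Support for this assignment comes from limited concentrations without direct binding measurements, and the substitution could also change folding or gating.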